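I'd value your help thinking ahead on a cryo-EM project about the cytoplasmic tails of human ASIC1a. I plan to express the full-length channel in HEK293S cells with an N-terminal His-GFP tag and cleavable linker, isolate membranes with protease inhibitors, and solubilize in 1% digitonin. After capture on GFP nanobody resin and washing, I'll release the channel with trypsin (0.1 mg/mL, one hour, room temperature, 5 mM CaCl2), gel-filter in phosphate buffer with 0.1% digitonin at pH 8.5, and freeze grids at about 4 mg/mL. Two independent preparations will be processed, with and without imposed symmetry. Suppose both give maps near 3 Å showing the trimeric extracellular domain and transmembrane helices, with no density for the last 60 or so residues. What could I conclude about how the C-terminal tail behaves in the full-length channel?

Missing density beside a well-resolved core usually suggests a mobile segment, but that reading requires the segment to be present on the particles. Here the trypsin step puts that in serious doubt.

Trypsin cuts after accessible lysines and arginines, and the ASIC1a tail has a cluster of them just beyond the second transmembrane helix. An hour at room temperature with 0.1 mg/mL is a substantial digestion, and inhibitors used during membrane isolation will have been washed away. Conditions that cut your linker are likely to remove an exposed tail as well, while the compact extracellular domain and detergent-covered helices survive. You could therefore obtain a good gel-filtration peak and a 3 Å map from a truncated channel. Both preparations would share the same cleavage, and dropping symmetry cannot recover residues that are gone.

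I would release the channel with a specific protease such as TEV or 3C, adding its site if needed. Then confirm that the final sample is intact by mass spectrometry, or by blotting with an antibody to the extreme C-terminus alongside undigested material. Losing 60 residues removes roughly 7 kDa. If the tail is present and still invisible, disorder or multiple positions would be a fair interpretation.

From the planned maps, you could conclude nothing reliable about the tail's behaviour in the full-length channel, because it has probably been cut off.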